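A pigment-cell researcher would naturally assume that, if the positive control works, an extract that does nothing is inactive. But isolated cells lack hormone signals from their usual neighbours, leaving a signal-amplifying extract nothing to amplify. The control brings its own signal. A trace of the hormone αMSH can reveal the missed activity.

Likewise, a mould that still makes a compound after losing the regulator LaeA seems not to need it. Yet some compounds that persist on rich agar disappear from the mutant on leaner agar. Rich food may open another route to making them.

Each factor looks irrelevant because the test lacks the conditions that make it limiting.

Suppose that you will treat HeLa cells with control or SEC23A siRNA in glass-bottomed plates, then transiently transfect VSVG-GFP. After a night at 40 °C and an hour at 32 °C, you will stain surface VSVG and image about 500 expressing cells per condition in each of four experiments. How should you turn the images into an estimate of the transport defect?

| Part | Pigment cells | Mould | Transport |
|---|---|---|---|
| Factor | Extract | LaeA | SEC23A |
| Concealing condition | No hormone | Rich agar | Little cargo |
| Revealing condition | Trace of hormone | Lean agar | Abundant cargo |

Most transfected cells fall in the concealing row, so an overall average will understate the defect, and a brightness cap will shrink it further. Here, though, both conditions share one well, so you can separate them during analysis.

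Remember that SEC23A knockdown lowers transport by about 10% in low-to-medium expressers but about 30% in high expressers, probably because SEC23B is sufficient at low load. Keep healthy bright cells, using unsaturated exposures, and calculate background-corrected surface-to-total signal for each cell. As a starting rule, label the top fifth of controls high and divide the rest into low and medium, applying those limits to both conditions. Within each class and experiment, calculate R as knockdown median divided by control median. Report inhibition, 100 × (1 − R), for every class, naming high expressers in advance as the main comparison.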